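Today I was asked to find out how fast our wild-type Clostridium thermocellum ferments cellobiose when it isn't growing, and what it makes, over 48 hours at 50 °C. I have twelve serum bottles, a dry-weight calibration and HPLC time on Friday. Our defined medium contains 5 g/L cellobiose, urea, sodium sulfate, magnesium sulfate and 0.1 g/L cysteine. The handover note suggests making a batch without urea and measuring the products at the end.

First I need to ask whether fermentation needs the nutrient I would be removing. With nitrogen gone, this organism slows after about a day and quits with around half its cellobiose untouched. Ammonium may activate its pyruvate-forming enzymes, though that is unproven. Either way, my second day would be misleading, so I'll make sulfur the limiting nutrient.

The urea, phosphate, vitamins and cellobiose stay. I'll leave out sodium sulfate, switch to magnesium chloride and bring cysteine down to 0.01 g/L. Trace metal sulfates are fine. With so little reductant I must deoxygenate carefully, and I can't compensate with sulfide because it supplies sulfur.

I'll wash growing cells anaerobically and resuspend them at an OD600 of 0.65. Four bottles get the test medium, four get complete medium, and four get test medium without sugar to reveal products from glycogen. Complete medium should reach an OD of 2.5 to 3, and the sugar-free bottles should make no more than about 0.2 mM acetate.

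The test bottles should level off near 1.4. I'll sample frequently to catch that point and count my 48 hours from there. Much more growth would send me looking for sulfur carryover.

On the HPLC I need cellobiose, glucose, acetate, ethanol and lactate, which becomes a major product under this limitation. Released glucose hasn't been fermented, so fermented cellobiose is moles consumed minus half the moles of glucose released. Each yield is product formed divided by that amount. Specific rate is the amount fermented per liter divided by biomass concentration and elapsed time. Rates decline even at 50 °C, so I'll report each 12-hour interval and describe the cells as sulfur-limited.

The evidence behind this recipe is narrow. I'll run a pilot to see that sugar keeps falling and products keep rising beyond 24 hours without growth, and supply more cellobiose if too little remains at the plateau.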